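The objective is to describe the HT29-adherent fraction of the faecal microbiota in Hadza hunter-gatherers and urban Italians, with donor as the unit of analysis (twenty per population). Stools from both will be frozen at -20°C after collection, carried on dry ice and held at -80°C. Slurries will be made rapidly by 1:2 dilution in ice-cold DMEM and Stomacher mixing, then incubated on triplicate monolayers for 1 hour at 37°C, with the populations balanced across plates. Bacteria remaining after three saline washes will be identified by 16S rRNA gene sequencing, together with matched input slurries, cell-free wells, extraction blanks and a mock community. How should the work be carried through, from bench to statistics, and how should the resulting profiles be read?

A bacterium in these samples first cools and freezes within a protective faecal matrix, then remains essentially inactive on dry ice and at -80°C. Thawing injures some cells, particularly Gram-negative ones, but a single cycle generally leaves much of the community structurally intact, and a Stomacher disperses clumps with far less force than is needed to break bacteria. To manufacture a population difference, damage would have to be both extensive and unequal. With shared handling that is unlikely, provided time before freezing and time at -20°C are comparable.

The bacterium next meets oxygen in cold DMEM and warms on the monolayer. A strict anaerobe may stop metabolising or die, but its existing surface adhesins can still bind and its DNA remains detectable. A facultative organism recovering from freezing has time for little division in an hour. These effects may shift individual taxa, especially those needing active motility, but should not erase the broad profile.

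During washing, the bacterium might stay because it is stuck to plastic or debris. This can be appreciable with thick slurry, but the cell-free wells, given the same slurry, estimate that background.

The work can proceed as planned. Thaw each aliquot once, keep preparation brief, standardise washes and confirm that monolayers remain intact. Extract all samples with bead beating, use the blanks and mock community to assess contamination and bias, and compare monolayer with cell-free recovery by 16S qPCR. Combine triplicates into one profile per donor. Compare populations by PERMANOVA with a dispersion check, and test taxon log-ratios of adherent to input abundance with false discovery correction. The adherent profiles will probably differ partly because the inputs do, while differences in enrichment indicate differential retention. The results describe the HT29-adherent fraction of frozen stool under these conditions, without establishing viability or mucosal colonisation in the donors.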